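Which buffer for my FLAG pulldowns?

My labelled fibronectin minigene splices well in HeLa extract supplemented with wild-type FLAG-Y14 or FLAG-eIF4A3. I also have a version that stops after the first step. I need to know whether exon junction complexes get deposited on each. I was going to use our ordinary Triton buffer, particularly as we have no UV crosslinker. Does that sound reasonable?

Use that for half of each reaction, and add 1% Empigen BB to the other half for binding and all washes. Triton alone lets eIF4A3 recover stalled RNA through loose spliceosome association, even where nothing was deposited. Empigen strips that signal away.

You won't miss the crosslinker. Once closed on RNA, eIF4A3–MAGOH–Y14 tolerates Empigen, so Y14 still brings down spliced mRNA despite binding indirectly. Look for RNA that both baits retain above a tag-only control in Empigen. Recovery may not be lossless, so check your spliced band across the two buffers.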